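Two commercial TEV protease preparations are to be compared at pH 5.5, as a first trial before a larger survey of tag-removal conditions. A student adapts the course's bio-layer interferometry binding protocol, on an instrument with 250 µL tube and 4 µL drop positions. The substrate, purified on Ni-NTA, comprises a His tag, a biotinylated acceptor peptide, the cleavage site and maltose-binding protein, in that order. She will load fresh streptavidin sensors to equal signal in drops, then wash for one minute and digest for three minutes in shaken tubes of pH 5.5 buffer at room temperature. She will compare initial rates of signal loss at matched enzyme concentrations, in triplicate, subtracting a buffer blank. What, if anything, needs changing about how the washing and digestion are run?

The biotin lies on the His-tag side of the cleavage site, so cutting releases maltose-binding protein and should give a large signal loss. Ni-NTA purification should have removed free biotin, and equal loading on fresh sensors evens out the starting substrate.

Could pH 5.5 release substrate without cleavage? It starts to protonate the His tag, which would matter on a nickel sensor, but here the anchor is biotin–streptavidin, which holds at this pH. The wash lets the layer adjust to the digestion buffer, and any drift remaining after one minute also appears in the blank.

Evaporation, carry-over and poor mixing would worry me in a 4 µL drop. Only loading happens there, though, and it is judged by signal. Shaken 250 µL tubes greatly dilute carry-over, keep enzyme supplied and disperse the released protein, which has no specific way to rebind.

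The protease stocks may bring glycerol, salt and reductant. After dilution into buffer, I expect their main optical effect to be a step on transfer, which is distinguishable from a sustained slope. Protease sticking to the sensor could offset some signal loss, and a buffer blank would not remove that. However, these are versions of the same enzyme at matched concentration on matched surfaces, so I expect it to affect absolute rates more than the ranking that a first trial needs.

TEV will be slower at pH 5.5 and room temperature than at its optimum, but that is the condition being tested. Initial rates don't require complete digestion, and three minutes is short enough to limit enzyme decay. Triplicates will show whether any difference exceeds the noise.

I see nothing that needs changing in the washing or digestion, and she should run both in the shaken tubes as planned.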